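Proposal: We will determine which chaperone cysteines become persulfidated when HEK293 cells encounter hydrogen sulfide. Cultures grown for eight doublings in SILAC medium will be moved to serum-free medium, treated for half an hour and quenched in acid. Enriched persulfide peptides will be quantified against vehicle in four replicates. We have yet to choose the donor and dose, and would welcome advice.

Review: Many readers will ask about incomplete isotope incorporation, but eight doublings should be ample. My concern is that you have fixed a short exposure in advance for an agent whose effect on your targets is indirect. In such cases the yield depends on intervening reactions, whose pace in your cells you don't know, and a single early sample may show nothing.

Sulfide needs an oxidation step before it can give a persulfide on a reduced cysteine. The natural choice, NaSH or Na₂S at 200 μM, can leave nearly all quantified HEK293 sites unchanged at 30 minutes, and that requirement probably contributes. The same assay can show most sites rising with polysulfide, or after hours with a slow donor. You might thus report that chaperones ignore sulfide on the strength of one ineffective schedule. The evidence is mixed, since salts can increase total signal in neuroblastoma, endothelial and tendon cells treated for 1 to 24 hours, and the source of the disagreement hasn't been tested.

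Please add a pilot in your own cells and assay. As sulfide itself is your subject, try Na₂S at 100 and 200 μM for 30 minutes, one hour and four hours, and GYY4137 at 1 mM for four hours, each against vehicle. Include 200 μM Na₂S₄ for 30 minutes as the positive control, and scale all ratios to the input's non-cysteine peptides. Fix the donor and duration only once you have seen a sulfide treatment shift the distribution.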